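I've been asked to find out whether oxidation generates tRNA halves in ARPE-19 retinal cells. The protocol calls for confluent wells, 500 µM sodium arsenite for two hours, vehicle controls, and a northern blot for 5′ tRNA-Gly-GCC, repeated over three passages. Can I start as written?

The whole inference hangs on one treatment working the way it is usually described. Chemicals rarely do just one thing, and a vehicle control can't tell me which action mattered.

In U2OS cells, arsenite frees RNases from their inhibitor RNH1, but the antioxidant N-acetylcysteine (NAC) doesn't prevent the cleavage. If retinal cells are similar, I could get a convincing band and give it the wrong cause. Peroxide might give no band, since in U2OS it inhibits the RTCB ligase without freeing the RNases. Menadione does both there, and NAC abolishes its effect. For my line this is only a suspicion, especially as other labs' results are mixed.

So I'll pilot menadione first, starting at 100 µM for two hours and varying dose and time. Vehicle, 5 mM NAC, and menadione plus NAC will run alongside. I'll probe for halves and for precursor tRNA-Tyr fragments, which report RTCB inhibition. Fragments alone would suggest that the RNases are still held, and weak halves alone that RTCB still works. I'll adopt a condition that gives both, provided that the halves vanish with NAC and with a non-thiol antioxidant, since NAC can react with menadione.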